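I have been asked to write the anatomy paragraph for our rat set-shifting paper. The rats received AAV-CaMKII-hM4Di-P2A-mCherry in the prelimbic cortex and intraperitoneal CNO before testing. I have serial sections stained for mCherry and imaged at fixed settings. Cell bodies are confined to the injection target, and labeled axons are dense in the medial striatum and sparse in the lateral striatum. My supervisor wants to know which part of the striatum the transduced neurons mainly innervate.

First I need to know what the stain follows. When mCherry is fused to hM4Di, it shows where the receptor accumulates, and axons carrying little receptor can go unseen. Systemic CNO can still reduce their output by acting at the cell body, so the manipulation looks more selective than it is. That would call for a map made with an unfused reporter.

Our construct has P2A between the receptor and mCherry, so the reporter is made as a separate protein and spreads through the cell independently of receptor trafficking. These sections already give me an unfused map, and I can read them in the usual way.

I will outline the medial and lateral striatum at matched atlas levels, subtract background, measure labeled axon density outside the passing fiber bundles, and compare the two regions within each rat. If the numbers agree with the images, I will write that the transduced neurons preferentially innervate the medial over the lateral striatum. I will attribute any behavioral effect to the transduced prelimbic population, since the CNO was systemic.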